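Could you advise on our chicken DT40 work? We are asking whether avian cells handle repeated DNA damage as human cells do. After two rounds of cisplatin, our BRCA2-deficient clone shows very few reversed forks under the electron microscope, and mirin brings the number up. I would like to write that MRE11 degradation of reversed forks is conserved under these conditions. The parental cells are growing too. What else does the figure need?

It needs evidence independent of that rescue. Mirin also reduces detectable gaps behind forks and might steer repriming forks toward reversal, so your count could rise without any degradation to block.

Run DNA fibers after one and two rounds, checking that one round gives mirin-sensitive shortening. Then score reversal and gaps on both schedules in parental cells, whose forks are protected, omitting mirin.

Mirin-sensitive shortening after two rounds supports your claim. Intact tracts, extra gaps and lower parental reversal suggest that few reversed forks formed. Until then, call the frequency "mirin-sensitive."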